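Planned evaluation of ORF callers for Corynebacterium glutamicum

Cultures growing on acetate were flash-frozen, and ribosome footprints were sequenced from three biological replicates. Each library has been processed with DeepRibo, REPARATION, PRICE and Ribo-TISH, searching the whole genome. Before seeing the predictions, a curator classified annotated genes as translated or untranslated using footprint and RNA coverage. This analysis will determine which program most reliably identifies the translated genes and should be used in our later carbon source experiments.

**Primary measure.** The definition of a match is fixed in advance because it can decide the ranking. Ribo-TISH and PRICE frequently place short ORFs within bacterial genes. Crediting any overlap can make such a caller appear around ten times as sensitive as it is at recovering most of a gene. Requiring the same stop offers no protection, since even the shortest in-frame fragment meets that condition.

We will therefore require 70% reciprocal overlap between a gene's coding region and one prediction on the same strand. For each program and replicate, we will run:

`bedtools intersect -u -s -f 0.7 -r -a cg_translated.bed -b cg_predictions.bed | wc -l`

The command counts each gene once and rejects both undersized and oversized calls. Sensitivity equals the count divided by the number of genes classified as translated.

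**Length diagnosis.** The calculation will be repeated with `-f 0.01` and `-f 0.9`, and the three results will be presented together. A flat profile will be read as evidence of roughly correct lengths. A sharp decline will prompt genome browser review of genes passing only at 1%, to establish whether nested fragments or overlapping neighbors are responsible.

**Reading frame.** Because overlap is blind to frame, analyses that depend on the encoded protein will require the same prediction to satisfy both the overlap rule and stop codon identity.

**Specificity.** Untranslated genes will be matched under identical criteria, and specificity will be the proportion with no match. Predictions outside classified genes have unknown status and will not be scored. Selection will weigh sensitivity and specificity at 70%, so that indiscriminate calling is not rewarded.

**Limits.** The 70% level is a working convention that allows moderate start site differences, and our labels reflect one person's judgment. We will check whether the ranking holds across replicates. We will make no claims about exact starts or genuine internal ORFs without initiation-site evidence.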